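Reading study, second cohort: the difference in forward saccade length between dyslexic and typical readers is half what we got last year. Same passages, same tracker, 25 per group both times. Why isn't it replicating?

My best bet is sampling variation, with last year's estimate on the lucky side. With 25 per group, Cohen's d has a standard error of about 0.3, and the difference between two cohorts has one of about 0.4. Even a drop from 1.0 to 0.5 is therefore unremarkable, and you may well have replicated.

I'd check these in order:

1. Test whether the effect really changed. Take each reader's mean forward saccade length in characters and fit group, cohort and their interaction. A wide interaction interval spanning zero means chance is enough to explain the drop. Plot the individual readers too, since two or three extreme ones could have driven last year's result.

2. See which group moved. Longer saccades in the new dyslexic group suggest milder cases or more remediation, while shorter ones in controls suggest weaker or younger readers. Compare reading scores, ages and recruitment routes. If both cohorts fall on the same line when you plot saccade length against reading score, recruitment is a likely explanation, and reading score is a useful continuous predictor.

3. Rerun both years' raw data through one script. Changed detection thresholds, fixation merging or noisier recordings can remove small saccades, which inflates the dyslexic mean most. Exclude return sweeps and blinks identically. If the estimates converge, it was processing.

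4. Confirm that font size, viewing distance and instructions matched. Both groups shifting by the same proportion suggests geometry, which measuring in characters largely fixes. Faster reading with poorer comprehension suggests skimming, so standardise the instructions and questions.

If nothing turns up, report both cohorts and a pooled estimate with cohort in the model. Fixation duration and reading rate make a useful cross-check: if those differences held up, a milder dyslexic sample is less likely.

Should you run a third cohort, plan around the smaller effect. For d = 0.5, you need about 64 per group for 80% power.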